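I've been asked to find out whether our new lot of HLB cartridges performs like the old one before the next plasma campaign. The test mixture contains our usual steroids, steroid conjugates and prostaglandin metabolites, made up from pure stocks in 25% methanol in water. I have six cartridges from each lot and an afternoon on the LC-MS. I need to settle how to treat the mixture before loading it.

These analytes are dissolved in nothing but methanol and water. With plasma I would digest briefly with proteinase K before adding ZnSO4 and methanol, because precipitating protein can take bound compounds down with it. This mixture contains no protein, so that loss cannot occur and the enzyme would have no job. I'll load it as supplied onto conditioned cartridges, wash with water and then 5% acetonitrile, and elute with acetonitrile. Comparing each lot's raw peak areas with those of blank eluates spiked with the same amount will answer the question.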